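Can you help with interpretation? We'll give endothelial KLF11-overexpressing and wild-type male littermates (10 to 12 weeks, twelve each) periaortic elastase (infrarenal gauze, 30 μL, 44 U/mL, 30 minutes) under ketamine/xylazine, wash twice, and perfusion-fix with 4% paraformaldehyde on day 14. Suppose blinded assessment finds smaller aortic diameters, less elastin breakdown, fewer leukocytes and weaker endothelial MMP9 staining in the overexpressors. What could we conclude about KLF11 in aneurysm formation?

Periaortic elastase works from the outside inward. It crosses the adventitia and damages medial elastin, after which recruited leukocytes and their proteases drive dilation over the next two weeks. Endothelium influences that phase by controlling leukocyte entry and producing enzymes such as MMP9.

If elastase destroyed the lining, weak endothelial staining could simply mean missing cells. That is unlikely here. The endothelium is the layer farthest from the gauze, exposure is brief and followed by washing, and enzyme reaching the lumen meets flowing blood rich in protease inhibitors. Small defects also have 14 days to heal. Both genotypes receive the same insult, and greater endothelial loss in the overexpressors would be expected to worsen inflammation, which is the opposite of your result.

You could therefore conclude that raising endothelial KLF11 protects against elastase-induced aneurysm formation in male mice. The smaller diameters show reduced dilation, and the preserved elastin and lower leukocyte counts show a less damaged, less inflamed wall. Littermate controls and blinded assessment support attributing these differences to the transgene.

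The weaker MMP9 staining fits a mechanism in which KLF11 restrains endothelial activation, limiting leukocyte recruitment and matrix breakdown. Report the protection as your finding, with reduced endothelial MMP9 as a plausible contributor.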